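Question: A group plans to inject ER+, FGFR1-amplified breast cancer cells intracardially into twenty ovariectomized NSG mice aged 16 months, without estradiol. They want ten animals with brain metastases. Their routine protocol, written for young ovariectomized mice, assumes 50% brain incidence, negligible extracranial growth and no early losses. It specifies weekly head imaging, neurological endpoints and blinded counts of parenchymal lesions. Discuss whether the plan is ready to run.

Model answer: Signal from the skull could be mistaken for brain disease, but the parenchymal counts will resolve that.

The weaker point is that the planning assumptions have been transferred between different host populations. How strongly cells rely on a hormone is measured within a whole animal, and may change when that animal's condition changes.

Here, behavior in young mice is standing in for behavior at 16 months. The group is likely to underestimate disease, particularly in the body, where it isn't looking. Mice could deteriorate without meeting a neurological endpoint, and be lost before their brain lesions develop.

Aged mice can support ER+ metastases both outside and inside the brain without estradiol, even when ovariectomized. The mechanism is unknown, but the dependence seen in youth is evidently not fixed. The plan therefore needs revision.

The group should anticipate extracranial growth in most or all animals, image the body separately, and add humane endpoints for systemic burden over a study lasting several months. It should also recalculate its numbers. With survival of about 0.65 after age-related deaths, and brain incidence of about 0.8 among survivors, 10/(0.65 × 0.8) rounds up to twenty mice. That meets the target only on average, and 90% assurance takes 25. Since these rates derive mainly from one line, an age-matched pilot should first refine them and establish how soon systemic disease forces removal.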